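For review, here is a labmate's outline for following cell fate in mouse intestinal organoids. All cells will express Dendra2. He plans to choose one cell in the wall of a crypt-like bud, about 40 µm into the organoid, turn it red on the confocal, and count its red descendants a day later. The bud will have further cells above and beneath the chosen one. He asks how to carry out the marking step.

A hasty count could mistake several marked founders for one dividing cell. The usual 405 nm light can convert cells at other depths, so treat that as a risk in these buds.

Primed conversion can mark single Dendra2 neurons in larval zebrafish spinal cord, but it needs checking in organoids. Start from the working setup, an unmodified FV1200 with a 60x NA 1.30 silicone objective. Keep the bud near the coverslip, because the converted zone thickens with depth. Apply 473 nm at 2–4 µW and 635 nm at 1–2 mW simultaneously, with powers measured at the sample. Scan a 4–5 µm circle at 2 µs per pixel for several seconds to a minute.

In spare organoids, convert several cells this way and several with 405 nm, at the intended depth and to equal, unsaturated red brightness. Examine side views straight away, before the cells divide.

He should keep 405 nm if both methods mark only the target, and try shallower cells if both spread. If only blue and red light gives a lone founder, he should use it.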